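Dear student,

Anyone analysing RNA sequencing would assume that scaling each sample by its total reads removes the influence of sequencing depth. Yet many genes don't grow in proportion to that total. Two unrelated genes can keep the same residual trend and so appear to be correlated.

Yeast geneticists likewise trust an uncut plasmid as the yardstick for repair of a cut one. In mutants short of nuclear Pif1 helicase, a control carrying telomere repeats can yield few or no colonies, probably because of those repeats, inflating apparent repair. In both fields, the yardstick doesn't behave as the arithmetic requires.

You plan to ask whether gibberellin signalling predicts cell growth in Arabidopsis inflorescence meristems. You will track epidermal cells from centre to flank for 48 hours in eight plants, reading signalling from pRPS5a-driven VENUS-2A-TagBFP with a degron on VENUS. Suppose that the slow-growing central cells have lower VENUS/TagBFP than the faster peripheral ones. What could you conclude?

You would be correlating a normalised value with something that varies across the same samples. If the normalisation errs along that same axis, a relationship appears unbidden. TagBFP is your yardstick, and distance from the centre is your sequencing depth or genotype. You might therefore link strong signalling to slow growth when the two merely share a location.

The analogies don't give the direction, and imply no common mechanism. It is simply known that this reporter's ratio drops centrally without a degron, overstating stem-cell signalling. Rather than replacing the reference, as the yeast workers can, measure its baseline. Image a matched nondegradable line identically, scale each meristem to its peripheral median, and average aligned positions. Divide your sensor ratios by that map, remembering that this unvalidated correction assumes the same proportional bias in both lines. Only then ask whether the association with growth survives.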